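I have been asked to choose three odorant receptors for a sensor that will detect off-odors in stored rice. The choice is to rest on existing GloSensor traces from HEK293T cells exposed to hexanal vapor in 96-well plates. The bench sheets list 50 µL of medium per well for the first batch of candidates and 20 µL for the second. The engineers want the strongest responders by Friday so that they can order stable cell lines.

I cannot pool these batches into one ranking. Although shallower medium shortens the odorant's path, I should expect 20 µL to yield only around a third of the peak, so I could discard our best receptor. That factor has too little support to serve as a correction. I will rerun the candidates together with 50 µL in every well, subtract matching unstimulated traces, and rank the peaks over three independent experiments. Running one candidate at both volumes will show how much it matters here. The cell line order should wait.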